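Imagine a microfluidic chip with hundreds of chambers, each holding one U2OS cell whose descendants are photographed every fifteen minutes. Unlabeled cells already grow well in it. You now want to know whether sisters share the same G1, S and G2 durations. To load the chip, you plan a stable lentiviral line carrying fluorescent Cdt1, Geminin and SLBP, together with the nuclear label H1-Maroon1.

Cut the histone label out before you package the virus. Keeping it is tempting because it is always visible, but its stable expression can slow U2OS proliferation, distorting the very times you are comparing. The remaining three reporters resolve interphase. Evidence for the harm is limited, so grow your line beside its parent to check it.

Then choose your founders carefully. Among Geminin-low cells, take those with moderate SLBP and modest Cdt1. The ones brightest for both are frequently quiescent or senescent, and their chambers may never give you sisters.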